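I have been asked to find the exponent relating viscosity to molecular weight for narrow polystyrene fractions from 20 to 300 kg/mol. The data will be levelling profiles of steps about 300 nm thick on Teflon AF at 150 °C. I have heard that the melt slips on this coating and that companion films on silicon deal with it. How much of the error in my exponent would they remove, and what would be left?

A step's levelling rate reflects both viscosity and slip, and a single profile cannot reliably separate them. The slip length b grows from tens of nanometres to a plateau near 350 nm, so theory predicts that no-slip fits would understate my long-chain viscosities severalfold and flatten the trend.

Uncoated silicon does not slip, so taking viscosities from it removes this bias altogether. I will anneal an identical silicon-supported step beside each sample and fit its height h with b = 0 in

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

That gives v, surface tension divided by viscosity. With v and the measured thicknesses fixed, I will fit only b on Teflon AF, checking that late profiles collapse against x/t^(1/4).

The remaining approximation concerns b. The equation assumes it is much smaller than h, which fails for my longest chains, but an intermediate-slip model raises b by only about 30% at worst. That does not touch the silicon values, so I will calculate the exponent from those.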